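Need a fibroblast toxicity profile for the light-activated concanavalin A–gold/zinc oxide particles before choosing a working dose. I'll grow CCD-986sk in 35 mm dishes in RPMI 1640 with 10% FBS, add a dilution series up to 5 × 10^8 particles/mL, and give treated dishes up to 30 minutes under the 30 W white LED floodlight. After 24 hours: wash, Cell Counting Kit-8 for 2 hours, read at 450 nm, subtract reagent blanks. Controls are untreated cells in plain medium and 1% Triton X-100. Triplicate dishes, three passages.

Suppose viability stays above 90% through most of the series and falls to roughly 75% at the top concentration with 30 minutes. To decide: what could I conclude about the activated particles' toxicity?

The untreated controls get neither particles nor light, so the lamp's contribution needs considering. A floodlight can warm a small dish, and its blue component can generate peroxide through riboflavin in the medium. Could that explain a 25% drop?

The dilution series answers this. Dishes with the lowest particle concentrations get the same 30 minutes in the same medium, and they stay above 90%. Lamp damage would affect those too, so it can account for less than about ten percentage points, and possibly none. The further fall at the top concentration depends on the particles. Any extra heating caused by their absorbing light is part of their toxicity under these conditions.

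Cell Counting Kit-8 reports total metabolic activity, so 75% could reflect fewer cells or less activity per cell. Washing removes most free particles before the reading, and Triton defines the fully killed end of the scale. The result describes particles and light together, which is the treatment for which I need a dose.

Provided the three passages agree, I can conclude that the activated particles have little effect on CCD-986sk at 24 hours across most of the range, with mild toxicity at 5 × 10^8 particles/mL and 30 minutes, where the signal falls by about a quarter. The IC50 lies above the tested range. For the working dose, take the highest concentration that stays above 90% at the intended illumination time.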